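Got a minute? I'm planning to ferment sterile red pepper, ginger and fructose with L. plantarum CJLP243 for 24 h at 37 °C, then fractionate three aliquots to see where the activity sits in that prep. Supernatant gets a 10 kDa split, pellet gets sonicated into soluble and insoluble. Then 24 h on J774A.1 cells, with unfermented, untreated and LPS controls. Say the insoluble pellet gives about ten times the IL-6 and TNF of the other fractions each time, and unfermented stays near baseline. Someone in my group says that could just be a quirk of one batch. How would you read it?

Your colleague is right that three aliquots test the repeatability of the fractionation and assay, and say nothing about variation between fermentations. But you are asking where the activity sits in this prep, and all the fractions share that batch's history. Another batch might differ in potency without making this result wrong. Moving the activity elsewhere would take a major change, such as extensive lysis, which seems unlikely under the same conditions.

What might not cancel between fractions is concentration. A pellet resuspended in a tenth of the starting volume gains a tenfold dose advantage over unconcentrated supernatant, and the 10 kDa retentate can be concentrated too. That is easily handled by making each fraction up to the same original-volume equivalent. Ordinary recovery losses are unlikely to produce a consistent tenfold gap.

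The unfermented control also lacks the bacteria, assuming it is uninoculated. Its low signal argues against the plant solids or background endotoxin being sufficient, but it cannot distinguish bacterial material from something made out of the pepper. That limits what you can call the active ingredient without changing its location.

With equivalent dosing, I would take the result at face value: in this preparation, the IL-6- and TNF-inducing activity lies predominantly in the insoluble pellet fraction. The likeliest source is L. plantarum cell wall material and cells that survived sonication, which macrophages respond to readily. Report it as three fractionations of one fermentation, and remember that ten times the cytokine need not mean ten times the active material. You only need independent batches when you want to claim this for the process generally.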